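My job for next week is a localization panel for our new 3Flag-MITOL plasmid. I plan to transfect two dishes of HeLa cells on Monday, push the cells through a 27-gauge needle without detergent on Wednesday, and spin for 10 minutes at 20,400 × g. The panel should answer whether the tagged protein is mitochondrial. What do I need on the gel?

The natural first move is to run just the pellet, trusting four transmembrane segments to bring everything down. But this preparation leaves a sizeable part of MITOL in the supernatant, even when the buffer contains the p97 inhibitor NMS-873. I therefore need both fractions, loaded from equal numbers of cells and probed for Flag, Tom20 and LDH. Flag alongside LDH won't by itself mean that living cells have cytosolic MITOL. I'll stain an intact coverslip too, label the lane "supernatant", and make no cytosolic claim unless the images back it.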